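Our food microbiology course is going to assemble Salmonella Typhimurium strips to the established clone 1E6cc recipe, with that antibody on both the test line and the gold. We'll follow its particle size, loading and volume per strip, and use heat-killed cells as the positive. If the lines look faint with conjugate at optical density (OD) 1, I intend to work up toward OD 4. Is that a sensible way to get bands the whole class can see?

It is sensible for this assay. Having one monoclonal do both jobs can make extra detector counterproductive: lumpy skin disease virus strips that use only 2F10 grow paler between OD 0.5 and 2. Different labs see different directions with their single-antibody tests, so with an unfamiliar clone I would have you explore lower doses as well as higher ones.

You are following the 1E6cc recipe, though, and its direction is already known. Its signal rises over the range you propose, with background becoming the limit at around OD 4–6. Because you are keeping the recipe's loading and volume, those OD values apply to your strips.

Resuspend the conjugate at OD 2 and OD 4, leaving everything else alone. During class preparation, run the killed-cell control and a cell-free blank at each, as you would for any new batch, to see that the band darkens and the blank stays white. With those controls in order, hand out the conjugate at OD 4.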